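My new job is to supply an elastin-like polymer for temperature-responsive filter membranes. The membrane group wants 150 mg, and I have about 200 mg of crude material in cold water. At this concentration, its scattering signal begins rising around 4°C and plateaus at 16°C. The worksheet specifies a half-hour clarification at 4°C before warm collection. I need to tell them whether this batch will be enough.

It may depend on the timer. At 4°C my polymer is only starting to aggregate, so most should stay up, but half an hour could cost a third, leaving about 130 mg. Two minutes might leave 160 mg before warm collection. Since those fractions are uncertain, I will spin aliquots for 2–30 minutes, measure the pelleted share by densitometry with volume and dilution corrections, and pick the quickest run that removes impurities. I will hold off on urea, because 4 M could make the warm transition unreachable.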